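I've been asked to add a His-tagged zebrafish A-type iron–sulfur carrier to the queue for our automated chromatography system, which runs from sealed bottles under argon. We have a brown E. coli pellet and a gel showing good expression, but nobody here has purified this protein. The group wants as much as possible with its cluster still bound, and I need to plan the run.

The color in a collected fraction comes from whatever cluster remains on protein that stayed dissolved. Argon protects against oxygen, but it can't promise solubility. His-tagged mouse ISCA1 can precipitate without oxygen yet keep a nearly full, transferable [2Fe–2S] cluster in air, while its paralog ISCA2 purifies well anaerobically. Labs' results are mixed, so I must test our protein myself.

I'll divide the pellet and take one half through lysis and chromatography under argon, and the other in air, with identical buffers.

My first comparison will be full UV-visible scans, with the argon sample sealed. The detector's 420 nm trace isn't enough, because oxygen can change a cluster's type or ligands and leave the protein colored.

Different spectra mean I stay with argon. Matching spectra let me choose the run that recovers more cluster. Assuming one [2Fe–2S] per dimer, that is moles of soluble monomer × occupancy / 2, where occupancy is the smaller of iron and sulfide per monomer. If only air gives usable protein, I'll verify the cluster type by whole-cell Mössbauer spectroscopy of induced and uninduced ⁵⁷Fe-labeled cultures.

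Transfer assays will go under argon regardless.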